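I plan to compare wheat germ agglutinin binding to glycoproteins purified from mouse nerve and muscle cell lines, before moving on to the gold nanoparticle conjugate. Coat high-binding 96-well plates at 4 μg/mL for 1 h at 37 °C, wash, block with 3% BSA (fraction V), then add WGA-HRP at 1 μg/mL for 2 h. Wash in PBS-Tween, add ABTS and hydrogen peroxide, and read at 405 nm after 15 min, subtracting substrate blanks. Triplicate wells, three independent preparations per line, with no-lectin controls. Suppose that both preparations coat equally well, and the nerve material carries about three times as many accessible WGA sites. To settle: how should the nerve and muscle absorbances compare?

WGA binds N-acetylglucosamine and sialic acid wherever they occur in the well. Albumin itself is not glycosylated, but fraction V carries residual serum glycoproteins. Is there enough to matter? A 3% block is 30 mg/mL, so even an illustrative 0.1% impurity gives 30 μg/mL, against 4 μg/mL of sample. Albumin will compete with these impurities for free plastic, but those that adsorb give a multivalent lectin plenty to hold.

Neither substrate blanks nor no-lectin wells reveal this signal, because both lack WGA-HRP. It adds to both samples and compresses their ratio. For example, specific signals of 3 and 1 on a background of 2 read as 5 and 3, or about 1.7-fold.

Add BSA-only wells with WGA-HRP to measure the background, and switch to a carbohydrate-free blocker such as 0.5% poly(vinyl alcohol), subtracting its own background and keeping colour development linear.

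As written, expect nerve to read higher than muscle by less than threefold, and the two may look nearly alike if binding to the block dominates.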